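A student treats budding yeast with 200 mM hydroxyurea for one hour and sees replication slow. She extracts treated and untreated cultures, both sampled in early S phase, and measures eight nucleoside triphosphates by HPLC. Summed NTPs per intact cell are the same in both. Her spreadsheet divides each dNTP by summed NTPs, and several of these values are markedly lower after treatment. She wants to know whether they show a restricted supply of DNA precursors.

Begin with what sets the size of a pool:

d[dNTP]/dt = synthesis − incorporation into DNA − other losses.

A drug that slows incorporation while sparing ribonucleotide reductase (RNR) makes this rate positive, so dNTPs build up until feedback or breakdown catches up. This can happen with hydroxyurea in organisms using class II RNR. Yeast depends on class I RNR, which hydroxyurea inhibits, so the prediction here is depletion.

Next, consider what reaches the detector. Let N be the number of intact cells harvested, e the fraction recovered during extraction, d the amount of one dNTP per intact cell, and n the summed NTPs per intact cell. Assuming that leaky cells contribute little and that the nucleotides are recovered alike, the measured amounts are:

D = eNd and T = eNn.

Death lowers N in a given biomass, so D alone can fall without any change in d. Dividing removes that effect, because D/T = d/n.

Now compare the cultures:

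R = (D/T in treated cells) ÷ (D/T in controls) = (fold change in d) ÷ (fold change in n).

This shows when the ratio misleads. If a treatment doubles NTPs per cell, as some DNA-damaging drugs can in human cancer lines, an unchanged dNTP gives R = 0.5. Amounts per intact cell must then replace the ratio.

In the student's cultures, however, summed NTPs per intact cell are equal. The denominator is 1, and R is simply the fold change in the dNTP. Her samples also share a cell cycle stage, so redistribution does not explain the difference.

She should keep her spreadsheet, calculate R for all four dNTPs, and report absolute amounts alongside. Several marked decreases with slowed replication support restricted supply, just as they appear to. Published responses of individual dNTPs are mixed, so she should verify her pattern with fresh cultures and a milder dose.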